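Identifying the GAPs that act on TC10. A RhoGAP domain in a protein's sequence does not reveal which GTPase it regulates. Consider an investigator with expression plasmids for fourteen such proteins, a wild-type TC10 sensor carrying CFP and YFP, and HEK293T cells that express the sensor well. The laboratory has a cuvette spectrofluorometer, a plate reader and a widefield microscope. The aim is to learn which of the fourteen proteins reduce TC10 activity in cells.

The most consequential decision is to measure the cells where they grew. In attached HEK293T cells, overexpressed TC10 sensor reads about as high as a constitutively active mutant. Trypsinizing the cells for a cuvette sends it to baseline, so real GAPs appear to do nothing. Treating all samples alike cannot correct this, and chilling should not be assumed to prevent it.

Seed the cells on a coated surface suitable for direct reading. Besides the candidate co-transfections, prepare sensor alone, active and inactive mutant sensors, and a blank without sensor. Include p50RhoGAP, which should lower the signal, and Rap1GAP1, which should not.

About 48 hours after transfection, rinse gently and fix the monolayers. Start with 3.7% formaldehyde for 15 minutes, followed by PBS washes, and use live attached controls to establish that fixation preserves the signal range. Scan several positions in each well from beneath, under PBS, with excitation near 433 nm and emission from 450 to 600 nm. If plate background is excessive, use widefield ratio imaging.

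After blank subtraction, divide emission near 527 nm by emission near 475 nm to obtain R. Locate sensor alone between the identically prepared mutants with (R − R_inactive)/(R_active − R_inactive). A value near one leaves room for inactivation. A value near zero, or a failed p50RhoGAP control, makes negative results uninformative.

Compare candidates with sensor alone in three or more independent transfections. Test full-length proteins and isolated catalytic domains where possible, since they can behave differently. A hit need not act directly on TC10.

For GEFs the preparation is reversed: trypsinize deliberately and seek a rise from the low baseline. The drop is established for only one overexpressed sensor in one line, and may reflect lost adhesion or another action of trypsin. With any new sensor, first compare attached and detached cells alongside the mutants.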